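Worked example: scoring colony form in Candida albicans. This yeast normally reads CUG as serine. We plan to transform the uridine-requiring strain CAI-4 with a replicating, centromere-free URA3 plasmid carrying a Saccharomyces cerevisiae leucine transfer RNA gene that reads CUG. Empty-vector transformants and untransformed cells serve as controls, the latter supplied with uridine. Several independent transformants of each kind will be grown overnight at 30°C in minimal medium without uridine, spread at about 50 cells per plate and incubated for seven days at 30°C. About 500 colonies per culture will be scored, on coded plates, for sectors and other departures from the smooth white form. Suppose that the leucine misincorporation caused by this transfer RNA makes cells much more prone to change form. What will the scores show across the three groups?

Without a centromere, the plasmid segregates unevenly, and selection for URA3 can favour cells in which it has integrated. Could insertion damage then alter colony form? Integration in C. albicans is mostly homologous, and a stray insertion would usually disrupt only one copy of a gene in this diploid. To mimic the transfer RNA's effect, insertions would have to disturb morphology in several independent transformants while sparing those carrying the empty vector, which has the same backbone and undergoes the same selection. That is too unlikely to change the prediction.

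The transfer RNA transformants will therefore show a clearly higher proportion of sectored, wrinkled, fuzzy or otherwise atypical colonies. The proportion may vary between transformants, partly with plasmid copy number, but the increase should recur across them. Empty-vector and untransformed cultures will both give mostly smooth white colonies, with a low background of variants. With about 500 colonies per culture, a large increase will be easy to see, and the excess over the empty-vector group measures the effect of the transfer RNA.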